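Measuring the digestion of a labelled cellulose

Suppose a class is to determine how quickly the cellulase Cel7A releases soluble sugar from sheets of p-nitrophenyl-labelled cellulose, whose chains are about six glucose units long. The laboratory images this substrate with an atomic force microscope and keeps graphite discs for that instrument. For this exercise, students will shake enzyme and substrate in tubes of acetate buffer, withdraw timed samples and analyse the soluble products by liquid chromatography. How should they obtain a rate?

The data arise as the enzyme cuts chains in the suspended sheets and releases soluble fragments. Once the reaction is stopped and the solids are removed, each chromatographic peak reflects how much of a product has accumulated.

This substrate does present a difficulty when it is dried, rehydrated and scanned under liquid. On graphite it shows round, poorly tracked features, whereas on mica it shows measurable sheets of similar height. Here, however, digestion takes place in a shaken tube, and no number comes from a tip passing over a support. Whatever produces those round features has no part in the measurement.

The ordinary assay therefore applies. Stop each timed sample in the same way, remove the solids, and convert peak areas to concentrations using standards. Subtract the usual enzyme-free control. To express total release in glucose units, multiply each product's concentration by the number of glucose units it contains and add the results. Plot this total against time, fit the early linear portion, and report its slope as the initial rate, together with the temperature and the enzyme and substrate concentrations.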